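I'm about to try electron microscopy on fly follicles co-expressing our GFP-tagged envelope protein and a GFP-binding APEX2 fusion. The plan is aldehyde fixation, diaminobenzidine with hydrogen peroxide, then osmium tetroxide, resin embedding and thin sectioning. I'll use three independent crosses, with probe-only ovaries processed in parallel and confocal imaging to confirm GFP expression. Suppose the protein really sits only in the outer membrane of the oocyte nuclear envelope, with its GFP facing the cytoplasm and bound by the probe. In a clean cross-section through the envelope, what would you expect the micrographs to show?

APEX2 oxidises diaminobenzidine into an insoluble polymer that deposits near the enzyme and then binds osmium. Could it spread enough to confuse the two sides? In fixed cytoplasm, a normally timed reaction spreads roughly tens of nanometres, and the polymer doesn't readily cross membranes. To reach the nuclear face it would have to pass two membranes and the space between them, so a little leakage at pores won't erase the asymmetry.

I'd expect a dark, slightly fuzzy band along the cytoplasmic face of the outer membrane, with a pale perinuclear space and an inner membrane showing only ordinary osmium contrast. Probe-only ovaries should show some diffuse darkening without that band.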